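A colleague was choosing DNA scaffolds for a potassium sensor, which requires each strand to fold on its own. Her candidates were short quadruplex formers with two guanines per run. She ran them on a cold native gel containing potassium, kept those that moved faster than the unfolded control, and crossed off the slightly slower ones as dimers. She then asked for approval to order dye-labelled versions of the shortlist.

The shortlist may exclude usable scaffolds, because some loop arrangements slow a single-stranded, two-tetrad fold enough to trail unfolded DNA alongside multimers. Before ordering, she should examine the rejects by NMR. Several imino peaks above 12.0 ppm, immediate loss of all imino signals in D2O, and relative growth on tenfold dilution identify a monomer. Shifts mainly below 11.7 ppm and overnight protection indicate multimers. Since concentrated NMR samples encourage association, she should also compare slow heating and cooling at the sensor's working concentration, where hysteresis would give grounds for rejection.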